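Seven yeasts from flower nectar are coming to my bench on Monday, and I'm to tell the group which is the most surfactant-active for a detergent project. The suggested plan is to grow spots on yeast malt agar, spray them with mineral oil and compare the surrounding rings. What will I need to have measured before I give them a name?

Rings alone could hide a good candidate. With staphylococci on 1.5% tryptic soy agar, the strain with the smaller halo can yield the stronger extract. Whether that carries over to yeasts is an open question, so my first move is to compare both readouts. I'll vortex rinsed, oil-free colonies in 500 µL of sterile water, three cultures per yeast, and measure 20 µL drops after a minute on Parafilm M against water and 1% SDS. Wider means more active. The group will get two rankings, with the assay written beside each top name.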